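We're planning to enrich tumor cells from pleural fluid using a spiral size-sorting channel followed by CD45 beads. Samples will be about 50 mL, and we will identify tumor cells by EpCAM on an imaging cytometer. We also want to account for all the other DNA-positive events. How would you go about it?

Start with what a DNA-positive event proves, which is only that DNA is present. Selecting for bulk and against a surface marker can concentrate cell remnants, and surface antibodies won't name those, however many you add.

In blood processed by size and depletion, bare nuclei can outnumber every other background class, erythroblasts included. Pleural fluid and your spiral may behave differently, but any nuclei that get through could be misread as an unusual marker-negative cell population.

Test for them directly with fluorescent concanavalin A, choosing a threshold that distinguishes isolated nuclei from intact cells in your own fluid. Combine it with CD45/CD16, glycophorin A and CD41. That set can explain over 90% of blood background, though you will also need a mesothelial marker. Leave ambiguous patterns unclassified, and record as bare nuclei the lectin-positive, lineage-negative events whose brightfield images show no cytoplasm.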